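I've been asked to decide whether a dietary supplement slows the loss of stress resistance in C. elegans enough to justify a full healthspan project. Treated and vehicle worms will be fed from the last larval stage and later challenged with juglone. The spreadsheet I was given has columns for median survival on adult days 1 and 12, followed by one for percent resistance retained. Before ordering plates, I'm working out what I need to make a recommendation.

The standard calculation divides old survival by day 1 survival, and it fails if resistance is still climbing on day 1. Juglone resistance can top out near day 3, with day 12 still above day 1. My controls could "retain" over 100 percent while declining. A supplement that merely delayed maturation could shrink the denominator and look protective.

So I need each group's trajectory. I'll sample days 1, 3, 5, 8 and 12, timed in hours from each group's final molt. Retention will be day 12 median survival divided by that group's peak median, shown beside the absolute values.

My provisional forecast is day 3, then 12, then 1 for juglone, and early adults ahead of old for 37°C plates. Laboratories don't agree on the early direction, so I'll pilot our dose and staging. I can cut back to days 3 and 12 only if both groups peak near day 3.

I'll offset the cohorts so that all go onto the same fresh 240 µM plates together, with hourly scoring and at least three biological replicates of twenty worms per age and treatment. Alongside, I'll run heat and a 2–4 mM paraquat assay checked daily.

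Internal hatching would penalize reproductive ages, so I'll use 25 µM FUdR from adulthood. Because FUdR can flatter heat survival, I'll redo the early heat and juglone comparisons without it.

Then I'll compare rankings across stresses, repeat anything odd, and treat a juglone-only reversal as assay-specific. Pumping and dye entry will help me judge exposure, though juglone uptake itself is untested. I mustn't dismiss every rise as dosing: liquid-assay resistance can build until about day 6 at 42°C and day 10 in severe peroxide, where it builds despite impaired feeding.

I'll recommend the project if the supplement reproducibly softens the decline after the peak under more than one stress.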